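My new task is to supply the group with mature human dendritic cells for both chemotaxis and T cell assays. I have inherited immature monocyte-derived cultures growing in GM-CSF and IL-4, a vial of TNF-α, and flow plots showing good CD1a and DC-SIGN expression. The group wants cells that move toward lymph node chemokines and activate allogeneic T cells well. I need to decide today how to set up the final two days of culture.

Cells matured with TNF-α migrate and stimulate less well if IL-4 is still around. The easy route, pipetting TNF-α into these cultures, would thus weaken both assays. Even 1 ng/mL of IL-4 lowers CCR7, so I cannot count on a partial feed either.

My priority is a proper wash. I will gather all the cells, including those in suspension, pellet them, and put them through three large washes of unsupplemented RPMI. They will then get 48 hours in fresh RPMI and 10% serum, with 1000 U/mL GM-CSF plus 20 ng/mL TNF-α as the only cytokines. They should keep their identity for that long, which I can confirm by repeating the existing stains.

At harvest I want to see CCR7 and CD25, since CD83 alone could falsely reassure me. Every chemotaxis condition gets its own no-chemokine well for subtraction.

This advice has a narrow evidence base, and donors vary. For the first batches I will therefore run an IL-4-retaining arm and an immature arm from each donor.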